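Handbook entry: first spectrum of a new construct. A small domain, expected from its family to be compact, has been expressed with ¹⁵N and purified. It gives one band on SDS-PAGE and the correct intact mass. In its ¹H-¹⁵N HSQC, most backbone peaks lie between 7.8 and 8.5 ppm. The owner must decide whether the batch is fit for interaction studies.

Most people would start refolding. Hold off, because a folded domain that aggregates can give this spectrum. Slow tumbling erases its core peaks and leaves the flexible parts visible.

1. Count backbone peaks against residues minus prolines minus one. A large deficit suggests broadening, though overlap contributes.
2. Record again at about 20 μM, then add CHAPS stepwise to about 10 mM at constant pH and temperature. This is the key test, since both changes can loosen noncovalent aggregates that gels and intact mass miss.
3. Acquire much longer and inspect low contours, because halving the concentration requires four times the scans for equal signal-to-noise.
4. Recount total and dispersed peaks each time, and adopt the mildest condition approaching the expected total. Many new dispersed peaks justify keeping the batch.
5. Test binding without CHAPS, which might interfere. Add a slight excess of unlabeled domain to ¹⁵N-labeled partner, watch intensities and shifts, and include a nonbinding control domain.

These starting concentrations rest on limited evidence, so check particle size by light scattering. If a nearly full set of sharp peaks stays clustered throughout, investigate disulfides, cofactors and boundaries.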